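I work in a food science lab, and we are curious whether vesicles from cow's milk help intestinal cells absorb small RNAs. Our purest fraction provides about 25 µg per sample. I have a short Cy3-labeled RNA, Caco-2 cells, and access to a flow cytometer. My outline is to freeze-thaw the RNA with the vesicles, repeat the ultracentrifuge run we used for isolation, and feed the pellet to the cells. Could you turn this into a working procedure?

The change that matters most is to remove that second run. Pelleting works on a bulk volume of milk, but with tens of micrograms it can leave next to no labeled material. You might then conclude that milk vesicles do nothing when the cells hardly received any. This caution comes from limited work and may not apply equally to milk, so step 7 tests it.

1. Put 25 µg of vesicles and 1 nmol of RNA in 20 µL of DMEM, using RNase-free supplies. Make a twin sample lacking vesicles.
2. Take both through three cycles of freezing in liquid nitrogen, resting at −80 °C for 10 minutes, thawing at 25 °C, and mixing at 700 rpm for 10 minutes.
3. Add each sample in full, unwashed, to roughly 100,000 Caco-2 cells. Use a final 250 µL of medium with vesicle-depleted serum. Each then supplies 1 nmol ÷ 250 µL = 4 µM RNA. Do not reduce the twin to an estimated loaded amount, because the vesicle wells contain all the free RNA too.
4. Leave some cells untreated, and lipofect others as a positive control.
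5. Allow four hours, then rinse, detach, and analyze the cells.
6. Take Cy3 fluorescence with vesicles minus Cy3 fluorescence with the twin as the vesicle contribution, and record the fraction of positive cells. If the gain is small, try a range of vesicle amounts.
7. Load a spare prep and capture it on 4 µm aldehyde/sulfate latex beads, checking that RNA alone gives no signal. Compare equivalent portions with and without ultracentrifugation. A vesicle marker stain helps distinguish missing vesicles from escaped RNA, although bead positivity is not proportional to recovery.

A gain does not prove that the RNA was enclosed or reached the cytosol. If naked RNA enters readily, or you need the loaded dose, purify at a larger scale with recovery confirmed.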